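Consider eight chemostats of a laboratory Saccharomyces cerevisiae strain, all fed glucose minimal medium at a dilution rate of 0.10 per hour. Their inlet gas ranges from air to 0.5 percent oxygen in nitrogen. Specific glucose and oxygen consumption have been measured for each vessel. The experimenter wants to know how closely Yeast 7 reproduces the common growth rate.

Three constraints are needed before maximizing growth. Fix r_1714 (glucose) and r_1992 (oxygen) at the measured uptakes, with negative signs, and give r_1117 bounds of (0, 0) throughout. Without the third, an unsupported mitochondrial aspartate transport step completes a loop that overstates growth at high glucose-to-oxygen ratios, even though the air-fed vessel may fit well. If oxygen-poor vessels alone still exceed 0.10 per hour in the model, hold the worst at its optimum and minimize summed absolute fluxes. Check surviving loops against documented protein functions, leaving ATP maintenance until last.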